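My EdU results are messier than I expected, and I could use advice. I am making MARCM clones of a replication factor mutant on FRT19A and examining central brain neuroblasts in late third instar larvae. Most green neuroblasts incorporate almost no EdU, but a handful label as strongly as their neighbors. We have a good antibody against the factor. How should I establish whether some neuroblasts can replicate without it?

Most people would first collect more clones, perhaps keeping only the brightest. Neither step establishes genotype, because these neuroblasts can switch off intact tub-GAL80 and found bright lineages that remain heterozygous.

Instead, repeat the experiment with your antibody in its own channel. Classify clones with the EdU channel hidden, analyze those lacking the protein, and report how many retained it. Also count clones per lobe in siblings raised identically without heat shock, to gauge the background. Only EdU-positive neuroblasts verified to lack the factor would support your idea.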